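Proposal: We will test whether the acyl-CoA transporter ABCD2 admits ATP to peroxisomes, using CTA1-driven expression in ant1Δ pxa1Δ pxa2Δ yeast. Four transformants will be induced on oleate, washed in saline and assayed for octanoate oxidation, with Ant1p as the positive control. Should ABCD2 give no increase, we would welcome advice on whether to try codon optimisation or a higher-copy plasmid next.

Review: The preparation exposes the protein to an alternative substrate before its activity is read. A fixed amount of protein can handle only so much, and whatever engages it reduces its apparent performance on everything else. The DNA-detecting enzyme Cas12a, for example, is slowed by bystander DNA, probably because near matches detain it.

In this proposal the bystander is oleoyl-CoA, which cells make from the inducer and ABCD2 readily accepts. It appears to compete with ATP, although this is inferred from whole cells. After oleate culture, washed or not, ABCD2 gives no clear increase. Ant1p will work regardless, lending credibility to a false negative.

I would postpone both fallbacks and grow the cells on ethanol without added fatty acids, which preserves adequate β-oxidation. Use 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract and 25 mM potassium phosphate at pH 6, with supplements but no Tween 80. Culture overnight at 28°C, with a matching empty-vector control. Add oleate to a parallel pair of cultures, where competition should shrink the advantage of ABCD2.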